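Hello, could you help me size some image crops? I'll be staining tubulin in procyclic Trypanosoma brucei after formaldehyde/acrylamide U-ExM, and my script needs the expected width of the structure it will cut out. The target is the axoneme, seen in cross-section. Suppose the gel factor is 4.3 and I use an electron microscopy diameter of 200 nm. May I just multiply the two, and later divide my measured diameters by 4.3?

Yes. Scaling by the gel goes wrong in these cells for the lateral spacing of corset microtubules near the coverslip, which comes out about a quarter wider than EM predicts. Your target is the axoneme, whose diameter does follow the gel in this very preparation. Whatever lies behind the corset discrepancy, it doesn't enter your calculation.

Give the script an expected diameter of 200 × 4.3 = 860 nm and cut the crops with your normal margin. Then measure each ring and divide by 4.3 to report its native diameter.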